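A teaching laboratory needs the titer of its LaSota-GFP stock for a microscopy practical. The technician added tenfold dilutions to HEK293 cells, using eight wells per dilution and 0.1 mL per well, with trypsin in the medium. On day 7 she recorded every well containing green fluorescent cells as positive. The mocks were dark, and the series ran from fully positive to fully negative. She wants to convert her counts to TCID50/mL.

A well scores positive when two things happen: it becomes infected, and the observer detects the infection. The recorded fraction is therefore the infected fraction multiplied by the probability of detection.

That probability can fall well below one when a LaSota vaccine construct is judged by cell damage on HEK293, where infection may cause only scattered rounding. Such work belongs on Vero in VP-SFM. Here, however, the stock is the GFP virus itself and the wells were scored by fluorescence. Detection does not depend on cell shape, so her counts can be used as they stand.

Let x be the log10 reciprocal of the last fully positive dilution, and let d be the log10 dilution factor. If positivity vanished immediately afterward, the midpoint would lie at x + d/2. Each later positive fraction extends it by d times that fraction. With S summing the fractions from dilution x onward, inclusive, and V the inoculum in mL, we obtain:

log10(TCID50/mL) = x + d(S − 0.5) − log10(V).

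Since d = 1 and V = 0.1, she should report x + S + 0.5 as the log10 titer on HEK293.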